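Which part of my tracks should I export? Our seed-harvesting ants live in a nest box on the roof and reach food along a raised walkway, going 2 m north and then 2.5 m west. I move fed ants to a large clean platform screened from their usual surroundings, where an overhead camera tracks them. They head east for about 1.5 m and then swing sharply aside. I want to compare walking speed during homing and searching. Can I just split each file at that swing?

Best answer: Splitting there could put a stretch of homing into your search speeds and blur the very difference you want. Your ants' way home runs east and then south. Displaced ants can make that change of course with no trail odour or recognisable view, apparently prompted by their running estimate of position. Turning at 1.5 m on a 2.5 m arm does not rule this out, because the switch can come as early as about halfway.

Divide the tracks wherever direction changes by over 60° and stays changed for at least 20 cm. Take each piece's heading from its own starting point. For the second pieces, calculate Rayleigh's Z = nr², where n is the number of ants and r is the mean resultant length. If they cluster and the 95% confidence interval of the mean includes south, count them as homing. Repeat for the third pieces, and begin search where headings scatter.

This behaviour is documented in just one species, so let your own headings decide, remembering that small samples can conceal a shared direction.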